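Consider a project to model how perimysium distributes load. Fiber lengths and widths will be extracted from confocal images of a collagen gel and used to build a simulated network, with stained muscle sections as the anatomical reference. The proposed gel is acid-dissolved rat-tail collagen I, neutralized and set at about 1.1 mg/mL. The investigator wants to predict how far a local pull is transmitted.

The simulation inherits the gel's geometry, and ordinary gelation supplies a fine mesh unlike perimysium. Crowding with 8 kDa polyethylene glycol can supply long, thick bundles, while larger polymers of this kind give smaller fibers at equal volume occupancy. Add it at 100% occupancy, estimated at 200 mg/mL final, gel for one hour at 37 °C, and wash. Because the dose is approximate and collagen preparations vary, first image cell-free gels at zero, half and full dose. Build the model only from gels whose bundle dimensions approach those in the muscle sections.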